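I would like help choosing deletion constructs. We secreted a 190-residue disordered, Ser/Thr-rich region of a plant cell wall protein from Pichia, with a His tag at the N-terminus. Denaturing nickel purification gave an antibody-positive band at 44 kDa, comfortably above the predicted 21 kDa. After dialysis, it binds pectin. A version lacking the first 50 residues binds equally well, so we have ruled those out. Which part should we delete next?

Hold off, because your two preparations may contain essentially the same fragment. If yeast proteases cut beyond residue 50, you may never have tested that region. O-mannosylation can make the remainder run far above the intact calculated mass, and it may bind nickel without a tag. Native histidine clusters probably explain such binding, though this is not established.

1. Look for lysines and arginines where a cut would remove the tag but leave Ser/Thr-rich sequence joined to clustered histidines.

2. Edman-sequence the major bands from both preparations, allowing for mixed starts. This decides whether your comparison means anything. A shared internal start would leave the first 50 residues untested. For each start, the remaining residue count times 110 Da gives the maximum polypeptide mass.

3. Compare anti-His and anti-target blots, add C-terminally tagged versions to check the far end, and look for small released pieces on a stained gel.

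Design further deletions once you have a reference protein with both ends verified. If you use a protease knockout to obtain it, sequence again, since another protease may cut nearby.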